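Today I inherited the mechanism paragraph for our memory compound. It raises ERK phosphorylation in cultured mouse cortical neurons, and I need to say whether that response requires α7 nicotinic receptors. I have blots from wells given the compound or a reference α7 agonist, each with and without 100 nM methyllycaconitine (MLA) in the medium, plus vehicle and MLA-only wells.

I would distrust a negative MLA result from injected animals, since so little may reach the brain. These neurons were bathed in it, so access is no issue and the ordinary reading holds.

I'll normalize phosphorylated to total ERK and compare the compound's response with and without MLA across independent cultures. MLA results aren't uniform between labs, so I'll check that it suppressed our reference agonist and left baseline alone. Given that, a lost response supports α7, and an intact one argues against it. I don't need another blocker.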